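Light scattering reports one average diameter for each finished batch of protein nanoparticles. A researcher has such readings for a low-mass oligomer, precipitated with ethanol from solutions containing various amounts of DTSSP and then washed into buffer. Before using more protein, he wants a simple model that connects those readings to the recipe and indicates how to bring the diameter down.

Each reading is the outcome of many encounters between clusters crowded together by ethanol. Suppose a particle contains n original clusters of diameter d. At constant packing, volumes add, so its diameter is D = d × n^(1/3).

Expecting DTSSP to shrink particles assumes that it lowers n by sealing clusters off. But a crosslinker can also fasten neighbors that would otherwise separate. In that case, n increases with dose, and D follows. Zero crosslinker during assembly then gives the lowest D, a condition missing from his records.

He should therefore add four volumes of ethanol without DTSSP, centrifuge, and sonicate the pellet into amine-free aqueous buffer. With the particles now apart, he can stabilize them using 5 mM DTSSP for an hour at 4 °C, then quench with Tris and wash.

Bridging remains a hypothesis, and support for the size trend is limited to one protein. He can check the trend by plotting replicate diameters against early dose, including zero. If unfixed material redissolves, he should keep the smallest dose that prevents the loss.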